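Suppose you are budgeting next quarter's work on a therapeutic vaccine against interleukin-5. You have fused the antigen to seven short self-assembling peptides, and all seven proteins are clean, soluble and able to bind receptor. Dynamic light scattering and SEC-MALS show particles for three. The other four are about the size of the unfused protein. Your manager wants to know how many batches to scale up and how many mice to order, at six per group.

If you answered three batches, you let sizing pick your vaccine. A fusion with no detectable assembly can still be substantially more immunogenic than unfused antigen. Perhaps weak oligomers form in crowded tissue, although that is unproven.

So budget for all seven, provided their yields suffice, plus unfused antigen with identical domain boundaries. That makes eight batches and 48 mice before any further controls. Match dose and adjuvant, and pay for neutralization, antigen titer and anti-scaffold assays.

What if you can't afford that? Choose varied peptides with a record of assembling, including some whose fusions showed no particles. Two hints can help you. One is slightly slower dissociation from immobilized receptor than unfused antigen shows, judged over about six surface plasmon resonance runs. The other is longer persistence of labeled protein in the draining lymph node, followed for at least 72 hours because the early ranking can reverse.

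The evidence here is thin, so neither hint can disqualify anything. Check both against your sera afterward.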